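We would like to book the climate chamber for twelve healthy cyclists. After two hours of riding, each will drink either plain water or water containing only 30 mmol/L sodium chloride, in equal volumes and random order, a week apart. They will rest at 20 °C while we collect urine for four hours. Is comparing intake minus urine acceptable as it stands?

A quantity found by subtraction absorbs every loss you haven't counted, which misleads when one treatment increases such a loss. With concentrated milk drinks after exercise, unabsorbed carbohydrate can hold water in the bowel, even without known lactose intolerance. The extra stool is scored as retained, and can cancel the apparent benefit.

Your drinks contain no carbohydrate, however, and both water and such dilute salt are readily absorbed. With water intake matched, these are the conditions in which a urine-based comparison works. Go ahead with the booking. Have riders empty their bladders before drinking, collect all urine, calculate (intake − urine)/intake, and compare the two visits within each rider.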